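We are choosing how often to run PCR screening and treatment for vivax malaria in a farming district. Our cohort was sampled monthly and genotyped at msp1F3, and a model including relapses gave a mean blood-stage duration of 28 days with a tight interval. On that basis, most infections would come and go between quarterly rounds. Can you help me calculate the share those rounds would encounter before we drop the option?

Keep quarterly screening under consideration, and enter 28 days as the probable low end of your calculation. One marker cannot separate persistence from a relapse of the same genotype, so such models tend to divide lengthy infections into brief episodes. Duration and the wait until relapse both shrink, however tight the interval.

Establish how high the mean could be first. Simulate your monthly cohort with means of, say, 30, 60, 90 and 150 days, under several Weibull shapes, detection probabilities and relapse rates. Rerun your analysis without altering its priors, and retain each scenario that gives roughly 28 days. No fixed multiplier can replace this step.

For each retained scenario, draw durations D and average min(D/T, 1), where T is the time between rounds. This gives the share of episodes present during at least one round, assuming random onset. Reduce it for incomplete coverage and missed detections. With T at 90 days, a 28-day episode has about a one-in-three chance of meeting a round, whereas a 90-day episode always meets one.

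If your choice changes across scenarios, this cohort cannot settle it.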